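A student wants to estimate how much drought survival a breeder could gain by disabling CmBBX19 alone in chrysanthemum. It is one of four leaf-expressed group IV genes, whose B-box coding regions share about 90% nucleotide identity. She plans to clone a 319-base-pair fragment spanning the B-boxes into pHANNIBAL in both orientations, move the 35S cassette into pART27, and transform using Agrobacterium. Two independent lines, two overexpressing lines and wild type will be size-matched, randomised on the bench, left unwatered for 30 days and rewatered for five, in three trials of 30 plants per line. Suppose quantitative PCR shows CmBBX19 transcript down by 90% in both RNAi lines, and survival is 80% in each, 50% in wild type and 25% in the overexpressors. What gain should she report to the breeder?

The obvious reading is that losing CmBBX19 raises survival from 50% to 80%, a gain of 30 percentage points. Two independent lines agree, and overexpression has the opposite effect.

However, the hairpin is diced into RNAs of about 21 nucleotides, which silence any closely matching transcript, and she has built it from the conserved B-boxes. At 90% identity with randomly scattered differences, roughly one 21-base window in ten matches perfectly, giving about 30 in this fragment for each related gene. All three relatives are expressed in leaves, so they are probably knocked down too. Both lines share this problem, and measuring only CmBBX19 cannot reveal it. The overexpressors show that extra CmBBX19 is harmful, but its relatives might compensate when it alone is lost.

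She therefore cannot report a single-gene gain. The 30 points belong to this construct, and disabling CmBBX19 alone could give much less, even nothing. She should measure the other three transcripts, then repeat the trial with a gene-specific hairpin or, better, a knockout of all CmBBX19 alleles.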